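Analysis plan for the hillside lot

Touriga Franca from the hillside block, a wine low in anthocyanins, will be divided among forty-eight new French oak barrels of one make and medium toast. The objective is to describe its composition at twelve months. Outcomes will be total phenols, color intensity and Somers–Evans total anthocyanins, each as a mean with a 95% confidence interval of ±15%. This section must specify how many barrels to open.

Each outcome will have its own sample size. Four barrels will serve for phenols and color. In this wine at this age, Somers–Evans anthocyanins vary about ten times more, with a between-barrel coefficient of variation (CV, standard deviation over mean) of 30–50%. Four would leave that mean uncertain by around ±60%.

Liquid chromatography (HPLC) can give CVs of 3–10% in other barrel-aged reds, though that advantage needs confirming for this lot. In month eleven, we will therefore take two separate draws from each of six matched barrels. Every draw will receive HPLC and triplicate Somers–Evans, with a barrel's two draws assayed on different days.

A Somers–Evans CV of about 10% or less means we keep that assay and use five barrels. Above that, if paired draws differ as much as barrels, we will correct handling and daily assay consistency, then repeat. If draws agree and HPLC alone is tight, we will try HPLC first. If both scatter, we will add barrels.

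The final count will solve n = (t × CV/15)², with Student's t at n − 1 degrees of freedom. Meanwhile, we will budget for thirty barrels, the requirement at 40%.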